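Dear colleague,

On a glucose plate, yeast carrying a potent enzyme's gene under a galactose switch ought to grow freely. Yet growth can be poor, probably because the switch lets a trickle through and each enzyme molecule acts many times. The supposed control is effectively a low dose.

Worm researchers face something comparable. Deleting part of a gene's promoter can disrupt behaviour while sparing a neuronal calcium signal that disappears with complete gene loss. Nobody knows why, so the two cases share only a warning: nominally disabled need not mean absent.

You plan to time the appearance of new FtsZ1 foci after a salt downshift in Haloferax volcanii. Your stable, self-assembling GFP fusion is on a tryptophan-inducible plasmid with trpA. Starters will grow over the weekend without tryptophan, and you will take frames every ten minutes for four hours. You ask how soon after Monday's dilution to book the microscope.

The booking depends on whether your switched-off cells start empty. A weak supply of a durable product can build into a conspicuous signal. Your starter is the counterpart of that glucose plate: the promoter leaks in stationary phase, and assembly probably turns a little protein into spots. Start immediately, and you could blame salt for foci already there.

You have one advantage over the other cases, since growth clears this background. Expect stationary uninduced cells to have foci about as often as induced ones, but as several small spots, roughly a tenth as bright, that disappear within about 12 hours. Don't induce over the weekend instead. Even 0.25 mM tryptophan produces single bright foci, probably aggregates, and nearly half the cells may keep foci after 18 hours of regrowth.

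Dilute on Monday evening and book Tuesday morning, 12 to 18 hours later. The timing is approximate, so confirm clearance against plasmid-free cells before changing the salt, counting faint midcell rings separately.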